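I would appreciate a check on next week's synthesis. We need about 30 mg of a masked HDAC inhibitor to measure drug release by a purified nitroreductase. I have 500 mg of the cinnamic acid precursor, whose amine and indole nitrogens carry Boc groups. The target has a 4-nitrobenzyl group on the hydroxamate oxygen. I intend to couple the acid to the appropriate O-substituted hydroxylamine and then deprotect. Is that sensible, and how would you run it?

Yes, go ahead with the coupling. The order needs changing when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl, whose hydroxylamine is unstable. In that case, one makes the protected hydroxamic acid and alkylates it with the chloride. Your mask is 4-nitrobenzyl, whose hydroxylamine couples well and fixes the attachment at oxygen from the outset.

1. Buy O-(4-nitrobenzyl)hydroxylamine hydrochloride. Alternatively, alkylate N-hydroxyphthalimide with 4-nitrobenzyl bromide and remove the phthaloyl group with hydrazine, working in a fume hood.

2. Dissolve a small portion of your acid in dry THF. Reasonable starting amounts are 1.1 equivalents of PyBOP and 3 equivalents of triethylamine, which includes enough base to neutralize the salt. Stir for about 15 minutes.

3. Add 1.2 equivalents of the hydroxylamine salt and stir at room temperature. Follow the loss of acid by TLC or LC-MS, leaving the reaction overnight if necessary.

4. Concentrate, dissolve the residue in ethyl acetate, and wash with dilute citric acid, sodium bicarbonate and brine. Dry the solution and purify on silica. Couplings of this kind usually give about 60–90%. If your pilot behaves, bring the remaining acid through.

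5. Cleave the Boc groups with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour at room temperature. Confirm that both have gone, then purify by reversed-phase HPLC.

6. Verify the product by NMR and LC-MS. It should be 135 Da heavier than the parent hydroxamic acid, show an oxygen-bound benzylic carbon, and lack the parent's color reaction with ferric chloride.

7. Before the enzyme assay, look for unmasked inhibitor by HPLC against an authentic sample. Include a time-zero sample and an incubation without enzyme, so that any background is not counted as enzymatic release.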